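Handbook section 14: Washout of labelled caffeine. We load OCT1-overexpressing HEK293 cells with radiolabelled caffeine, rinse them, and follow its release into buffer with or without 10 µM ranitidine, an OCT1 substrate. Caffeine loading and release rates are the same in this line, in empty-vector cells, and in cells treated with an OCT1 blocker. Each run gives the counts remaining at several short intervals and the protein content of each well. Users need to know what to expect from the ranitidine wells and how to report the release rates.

1. Check the probe's exit route, because it determines the analysis. When a probe leaves through OCT1, a second substrate can slow its exit and roughly double retention within two minutes, even far below its uptake Km and without inhibiting uptake. Here, neither adding OCT1 nor blocking it changes caffeine release. There is no appreciable OCT1 export for ranitidine to obstruct, so the ordinary washout analysis applies.

2. Expect the two curves to overlap, and keep the usual sampling schedule for both. Ranitidine's occupancy of OCT1 has no bearing on a probe that diffuses out.

3. Subtract the cell-free blank and divide by protein, so that background and cell number do not distort the comparison.

4. Divide each value by the time-zero value, which corrects for loading. Keep rinses cold and brief, because caffeine escapes quickly.

5. Fit fraction remaining = exp(−kt), since diffusion into a large volume of fresh buffer is approximately first order.

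6. Report k and the half-time, 0.693/k, for each condition, with the variation between independent runs.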